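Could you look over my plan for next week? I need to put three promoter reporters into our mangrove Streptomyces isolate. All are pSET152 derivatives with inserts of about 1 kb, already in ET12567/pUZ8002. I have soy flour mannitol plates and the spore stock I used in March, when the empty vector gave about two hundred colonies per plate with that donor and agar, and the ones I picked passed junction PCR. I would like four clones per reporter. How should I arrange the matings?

Use your March conditions. The choice of agar becomes a serious worry when an isolate has never been conjugated, because soy flour mannitol can then grow the strain without producing exconjugants. That is when parallel casein starch plates and a second donor earn their place. You already have verified integrants from this stock, donor, backbone and medium, in numbers far above what you need.

Heat the spores for ten minutes at 50 °C and pregerminate them as you did before. Wash each donor free of antibiotics, combine it with spores at your previous ratio, and spread two plates per construct, with 10 mM MgCl₂ in the agar. Run the empty vector as a positive control and a donor lacking the vector as a negative control. After 14–20 hours at 30 °C, apply your usual nalidixic acid and apramycin overlay.

Purify six colonies per reporter to leave yourself spares, and keep four that show both junctions and no empty attachment site. If one reporter fails while the empty vector works, examine that construct and its donor culture first.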